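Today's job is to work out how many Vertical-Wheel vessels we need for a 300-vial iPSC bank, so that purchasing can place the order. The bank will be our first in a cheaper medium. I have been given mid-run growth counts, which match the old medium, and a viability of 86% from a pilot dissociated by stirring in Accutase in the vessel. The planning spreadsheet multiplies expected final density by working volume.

I should measure harvest recovery before ordering anything. In a new medium, stirred dissociation can lose about half the cells while viability looks fine, because lysed cells go uncounted. I will take a well-mixed pre-harvest sample, digest it equally long without stirring, and divide total harvested cells by the vessel total that sample predicts. That fraction belongs in the spreadsheet. If it falls well below our old medium's, I will suspect shear, though that explanation is unproven, and budget for the old medium until a gentler harvest holds through three passages.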